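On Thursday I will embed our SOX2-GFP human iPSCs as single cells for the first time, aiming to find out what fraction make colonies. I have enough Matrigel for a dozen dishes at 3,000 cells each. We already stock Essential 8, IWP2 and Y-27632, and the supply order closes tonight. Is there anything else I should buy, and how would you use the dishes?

Order human or bovine serum albumin and a little CloneR. Your medium has no albumin, and with Y-27632 as their only protection, many thinly embedded cells will die before forming colonies. Seed in Essential 8 containing 1% (w/v) albumin, 10 µM Y-27632 and 2 µM IWP2, which should roughly match 10% CloneR for survival. Reports from different labs are mixed, so let your dishes test it. Assign three each to that recipe, Y-27632 only, albumin only, and CloneR. Keep IWP2 in all twelve and count on day 5.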